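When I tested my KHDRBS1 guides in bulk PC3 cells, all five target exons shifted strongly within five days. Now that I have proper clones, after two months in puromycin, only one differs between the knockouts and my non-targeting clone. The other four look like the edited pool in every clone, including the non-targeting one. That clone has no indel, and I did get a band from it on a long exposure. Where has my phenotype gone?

My best bet is that your phenotype is still there, but your non-targeting clone is low in KHDRBS1 (Sam68). Its splicing looks knockout-like, and this normally abundant protein shouldn't need a long exposure. A little remaining protein could sustain one exon while being insufficient for the other four.

There are three causes worth considering, likeliest first:

1. You picked a low-expressing control clone. PC3 cells are heterogeneous, and an intact locus doesn't guarantee normal expression. Replace it with a non-targeting pool or several independent clones. Check that the replacements have near-parental Sam68, since clones can agree with each other and all be low.
2. Prolonged selection or culture lowered Sam68 or shifted these exons independently. Return to early-passage cells and keep selection brief.
3. The original four shifts reflected transduction, cutting or selection stress. This mainly applies if your bulk comparison was against untreated cells, and a matched safe-harbour cutting control would expose it.

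To tell these apart, run one western and the five RT-PCRs on early-passage parental cells, your control clone, the knockouts and any other non-targeting cells you have. Harvest at similar confluence, and load parental lysate at 100, 50, 25 and 10% with a total protein stain. Check that the faint band is absent from the knockouts at the same exposure.

If the control is low, express KHDRBS1 cDNA in it and a knockout at graded doses up to the parental level, alongside empty vector, and check splicing after 48 to 72 hours. Use a guide-resistant construct if Cas9 is still present. Movement of the four exons towards parental values in both would confirm that Sam68 is limiting. If the control has normal protein, try a week or two without puromycin and repeat the bulk experiment with the cutting control.

Your fallback is fresh pools with two or three separate guides, selected for two to three days and harvested at days five to seven. Add a rescue, and that can serve as your main experiment. Freeze parental RNA and lysate now as a reference for future drift.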